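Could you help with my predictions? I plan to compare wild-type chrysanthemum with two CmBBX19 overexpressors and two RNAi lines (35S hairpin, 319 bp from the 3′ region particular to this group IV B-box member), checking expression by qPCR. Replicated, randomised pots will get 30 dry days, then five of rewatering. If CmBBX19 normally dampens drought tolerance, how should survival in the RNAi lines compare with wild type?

The RNAi lines should survive better than wild type, and the overexpressors should survive worse. If CmBBX19 restrains drought tolerance, lowering its expression releases that restraint, so more plants should recover after rewatering.

A hairpin can also silence related B-box genes, but that needs stretches of near-identical sequence, and your fragment comes from the gene-specific 3′ region, so it is unlikely to alter the prediction. Agreement between both RNAi lines, with the opposite response in the overexpressors, would tie the effect convincingly to CmBBX19. The size of the advantage will depend on the knockdown your qPCR shows and on how severely the pots dry, but the expected order is RNAi, then wild type, then overexpressors.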